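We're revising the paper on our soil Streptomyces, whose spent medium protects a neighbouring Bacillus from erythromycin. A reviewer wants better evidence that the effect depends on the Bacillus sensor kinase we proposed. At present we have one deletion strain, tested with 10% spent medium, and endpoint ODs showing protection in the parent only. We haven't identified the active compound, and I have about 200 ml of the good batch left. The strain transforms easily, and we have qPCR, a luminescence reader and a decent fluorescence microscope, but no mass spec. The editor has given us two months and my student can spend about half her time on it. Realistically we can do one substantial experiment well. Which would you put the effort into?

I'd complement the deletion, since that tests whether the kinase itself, rather than polarity or a second mutation, explains the lost protection.

- Integrate one copy with its native promoter at a neutral site such as amyE, avoiding erythromycin resistance markers. If cloning goes smoothly, add a version with the phosphoaccepting histidine mutated to test whether signalling matters.
- Compare parent, empty-vector deletion and complemented strains across an erythromycin series, with 10% spent or uninoculated medium, on three separate days. Measure each strain's MIC shift, because a more sensitive mutant could hide protection at one dose. Include 2.5, 5 and 20% too, with drug-free controls, in case the mutant just needs a different amount. Reproducible protection at any dose means the kinase isn't strictly required.
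- Freeze single-use aliquots now. Even at 40 µl per well, twelve full plates need under 50 ml.

Allow a month for construction. If complementation fails, try an inducible copy and remake the deletion cleanly.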